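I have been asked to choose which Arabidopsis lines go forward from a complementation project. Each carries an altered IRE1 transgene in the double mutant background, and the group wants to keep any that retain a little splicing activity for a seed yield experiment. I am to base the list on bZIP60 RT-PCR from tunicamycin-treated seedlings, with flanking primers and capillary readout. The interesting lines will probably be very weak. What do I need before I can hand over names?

If I keep every line with a spliced-size peak, I may well keep them all. The double mutant itself gives a faint peak there, as does genomic DNA. Dead transgenes would pass as weak ones, and the yield experiment would then compare plants sorted by background noise.

I therefore need to measure what zero looks like on this plate. I will include replicates of fresh genomic DNA, adjusted to the unspliced template input of the cDNAs, plus a no-template well. The untransformed mutant goes in too, which covers reverse transcription, and treated wild type will be my positive control. They all get identical cycling and share one capillary run.

A peak without template sends me back to clean up and repeat. With that well clear, I will put the bar three standard deviations above the genomic DNA mean. If that mean is stable, I can subtract it to rank the lines, expecting the untransformed mutant to land near zero.

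Only lines whose raw signal clears the bar will go forward as partly active. I will list the others as "not detected above background."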